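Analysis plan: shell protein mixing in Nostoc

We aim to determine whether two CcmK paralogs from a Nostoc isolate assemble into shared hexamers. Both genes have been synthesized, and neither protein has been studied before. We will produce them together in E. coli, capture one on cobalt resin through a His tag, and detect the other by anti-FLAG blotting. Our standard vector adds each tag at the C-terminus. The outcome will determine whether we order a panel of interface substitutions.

A single run in the standard vector could lead us to call these paralogs poor partners when the constructs are at fault. With Synechocystis CcmK3 and CcmK4, C-terminally tagged CcmK4 appears to be proteolysed, and same-end tagging weakens the partner signal. That pair is best detected with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. The evidence is qualitative and the same-end effect is unexplained, so we will determine the best layout for Nostoc before ordering substitutions.

1. We will express each subunit alone with a short tag at either end, recording solubility and extra bands. Insoluble subunits will stay in the screen because a partner may rescue them.
2. The decisive experiment will compare four co-expressions in parallel, with bait and partner tagged N/N, N/C, C/N and C/C. Each gene will have its own T7 promoter and terminator. Cultures will grow at 37°C and be induced with 0.2 mM IPTG for three to four hours.
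3. His-tagged bait co-expressed with FLAG-tagged bait will show the signal that efficient mixing gives. We will load matched proportions of all eluates on one stained gel and one blot.
4. We will assess bait recovery first. An aggregating partner can drag bait out of solution, so any eluate lacking bait will be scored as uninformative.
5. The arrangement with intact, abundant bait and the strongest FLAG band relative to the control will become the parent of every mutant. A weak parent would leave too little range to distinguish partial from complete loss of association.
6. To confirm a shared hexamer, we will isolate that species by native mass spectrometry and dissociate it into monomers. We will not depend on a gel doublet, since similar masses may overlap.

Our conclusions will cover association in E. coli. Incorporation into Nostoc shells would require separate evidence.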